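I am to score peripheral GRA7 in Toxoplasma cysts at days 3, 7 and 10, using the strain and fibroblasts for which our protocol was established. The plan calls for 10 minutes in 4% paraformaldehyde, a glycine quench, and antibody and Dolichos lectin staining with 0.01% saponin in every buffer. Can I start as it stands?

I pause at soaking a membrane-associated target in detergent for hours, since whatever is weakly anchored can leave and then look naturally absent. GRA5 does this in mature cysts, giving a false impression of relocalization. It needs a 10-minute pulse and then detergent-free buffers, with separate coverslips for the young walls that the pulse leaves unstained.

But the protein has to be susceptible, and mine is GRA7, which tolerates continuous saponin under these conditions. The same treatment lets lectin reach the wall at day 3, my earliest age. I'll block for 30 minutes in 0.01% saponin, keep it present throughout, and record the fraction of cysts with peripheral signal.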